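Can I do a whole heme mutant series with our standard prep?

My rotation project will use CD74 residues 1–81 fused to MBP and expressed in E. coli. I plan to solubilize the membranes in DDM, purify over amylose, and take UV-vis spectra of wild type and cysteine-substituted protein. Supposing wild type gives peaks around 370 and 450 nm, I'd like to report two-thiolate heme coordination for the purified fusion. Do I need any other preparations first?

No, your DDM preparation is enough for this construct.

Extra preparations are needed when the detergent conditions might change the assignment. That happens with the MBP fusion of transferrin receptor residues 1–100, which has a split Soret band in Triton X-100 but mainly a single band near 385 nm in DDM at twice the percentage. Someone using DDM alone could overlook its two-thiolate site. That is why an unfamiliar membrane fragment deserves parallel Triton and DDM purifications from the same membranes.

You are using MBP-fused CD74 1–81, however, which is known to keep its split band in both detergents. A Triton preparation would lead you to the same assignment. Here is how to proceed.

1. Grow wild type and mutants under the same conditions and isolate their membranes together, so that handling is comparable.

2. Solubilize each in 2% DDM, spin out the insoluble material, and use 0.2% DDM in all subsequent buffers.

3. Bind to amylose, wash, and elute with maltose. Don't introduce imidazole along the way. It displaces cysteine ligands and can abolish the split band whichever detergent you use.

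4. Blank the spectrophotometer with the matching buffer, including its DDM, and scan across the full Soret region.

5. Look at the wild-type band shape. The pair of peaks you describe, near 370 and 450 nm, is the signature of two cysteine thiolates.

6. Overlay the mutant spectra at comparable protein concentrations. Losing the split on replacing a cysteine supports that residue's role as a ligand.

7. In your write-up, give the residue range, tag and detergent concentrations, and make the claim for the purified fusion, as you already intend.

Go ahead and run the series in DDM.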